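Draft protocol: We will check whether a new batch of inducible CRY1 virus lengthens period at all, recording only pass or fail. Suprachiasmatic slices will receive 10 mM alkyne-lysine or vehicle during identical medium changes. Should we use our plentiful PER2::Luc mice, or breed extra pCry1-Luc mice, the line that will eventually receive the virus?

Comments: Fresh medium can disturb rhythms, but both groups get it. A subtler issue is substituting a tagged system for a native one, since an appendage on a binding partner can blunt a response. Possibly for that reason, pCry1-Luc slices lengthen up to twice as much as PER2::Luc slices, and respond at a dose that looks inactive in them.

That matters when exporting an effect size or threshold. You want only a yes or no at 10 mM, where even the fusion line gains about an hour.

1. Use PER2::Luc slices, in your usual numbers for that line.
2. Record a baseline, then treat as drafted.
3. Pass the batch if period lengthens reproducibly relative to vehicle.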